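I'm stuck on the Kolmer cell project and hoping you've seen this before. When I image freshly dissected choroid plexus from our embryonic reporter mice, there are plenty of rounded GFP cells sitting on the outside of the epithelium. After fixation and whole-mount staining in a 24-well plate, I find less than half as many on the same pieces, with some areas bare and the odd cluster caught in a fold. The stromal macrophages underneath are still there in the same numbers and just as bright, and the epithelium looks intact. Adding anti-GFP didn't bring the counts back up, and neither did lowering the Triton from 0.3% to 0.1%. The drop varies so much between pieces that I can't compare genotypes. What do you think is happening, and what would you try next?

I think you're washing them off. Kolmer cells sit loosely on the apical surface, while stromal macrophages are protected beneath the epithelium. Bare patches and clusters trapped in folds fit detachment, and the failed anti-GFP rescue argues against lost fluorescence. The likeliest culprit is shear during solution changes, especially when the meniscus passes over the tissue, followed by rinsing before fixation and then by fixation too light to hold the cells. Gentler handling alone may not be enough, so I'd cover the surface with agarose before staining. This helps hold macrophages on the embryonic ventricular wall, but you'll need to confirm that it works on plexus.

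To check that and find where cells are lost, image the same region of a few pieces live, straight after fixation, after embedding and after staining. Alongside that, check the saved washes and well bottoms for GFP cells. I'd process the pieces as follows.

1. Fix immediately, with no PBS rinses. Add an equal volume of 8% paraformaldehyde gently to the dish to give 4%, and leave it undisturbed for 30 to 60 minutes at room temperature.
2. With as little rinsing as possible, gently cover the tissue with a thin layer of low-melting agarose, starting with 2 to 3% near 37°C. Stain within the gel, lengthening antibody incubations to one to three days.
3. Keep the tissue submerged throughout. Turn off the rocker, leave about a third of the liquid at each exchange, and add solutions slowly down the wall, with an extra wash or two to compensate.
4. Avoid transfers by staining and imaging in one glass-bottom dish. If you must mount, hold only an edge of the gel and use a spacer so that the coverslip cannot wipe the surface.

The fallback is to fix the brain with the ventricles unopened and image the plexus in place, in 500 µm vibratome slices re-embedded in agarose before staining, or after clearing. Check for displaced cells here too, since unopened ventricles don't guarantee retention.

For the genotype comparison, you may not need staining at all. Count native GFP in fresh pieces (or just-fixed ones, if fixation preserves the counts), blind and at a set time after dissection, normalized to surface area and with the embryo as your replicate. I wouldn't use the existing stained counts, because a genotype that alters adhesion could look like one that alters cell number.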